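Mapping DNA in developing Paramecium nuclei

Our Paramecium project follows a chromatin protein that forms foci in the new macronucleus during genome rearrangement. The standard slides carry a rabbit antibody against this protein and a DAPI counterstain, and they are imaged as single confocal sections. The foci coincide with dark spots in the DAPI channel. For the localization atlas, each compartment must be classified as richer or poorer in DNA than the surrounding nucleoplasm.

1. Add a mouse antibody that recognizes double-stranded DNA regardless of sequence before classifying the foci. In Tetrahymena, heterochromatin bodies are dim with DAPI yet intense with anti-DNA antibody, so apparent depletion probably conceals enrichment. That evidence is qualitative, and Paramecium needs its own test.
2. Do not simply swap dyes. The cause is unknown, so a replacement could share the bias.
3. Titrate antibody and permeabilization until contrast stabilizes, because poor penetration can leave only rims stained.
4. Confirm that DNase removes the signal and RNase does not, which establishes its specificity. Omit the anti-DNA antibody on one slide to reveal bleed-through or cross-reaction.
5. Outline foci from the protein channel, since DAPI thresholds can discard them.
6. For each DNA label, calculate R = (focus mean − background) / (nucleoplasm mean − background) in identical regions. Antibody R above 1 with DAPI R below 1 suggests concentrated DNA, whereas two values below 1 support depletion. Report both as relative staining, because accessibility affects antibody binding.
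7. Probe a repeated eliminated element by fluorescence in situ hybridization, which independently tests whether that DNA occupies the foci.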